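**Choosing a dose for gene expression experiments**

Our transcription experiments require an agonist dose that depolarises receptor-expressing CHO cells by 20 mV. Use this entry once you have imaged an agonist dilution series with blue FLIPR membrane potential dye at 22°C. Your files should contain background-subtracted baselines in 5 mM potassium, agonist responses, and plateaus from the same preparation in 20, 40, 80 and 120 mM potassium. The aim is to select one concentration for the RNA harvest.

1. **Fit ln(F/F0) against ln(K/5 mM), with an intercept.** F0 is baseline fluorescence. Keep to K⁺ above 10 mM and check linearity, because Nernst behaviour fails near rest. The slope gives the magnitude of the dye's apparent charge, z.
2. **Avoid Goldman-Hodgkin-Katz voltages based on assumed permeabilities.** Too much assumed Na⁺ or Cl⁻ permeability makes depolarisations look small, so you would choose too much agonist.
3. **Confirm that z is near −0.7, because the dose depends on it.** Magnitudes of 0.6–0.7 are expected, whereas 1 or more points to understated responses.
4. **Stop for electrical verification if |z| is well below 0.6.** CHO cells may depolarise far less than Nernst predicts, so your supposed 20 mV dose might deliver 10 mV or less. Agreement with voltage clamp to about 10% requires K⁺-dominated cells. The benchmark itself is lightly tested, and perforated-patch clamp during imaging settles doubts.
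5. **Once the calibration passes, select the dose giving F/F0 = exp(20 × |z|/25.4).** This inverts ΔV = (25.4 mV/|z|) × ln(F/F0). For |z| = 0.7, aim for 1.74 times baseline.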